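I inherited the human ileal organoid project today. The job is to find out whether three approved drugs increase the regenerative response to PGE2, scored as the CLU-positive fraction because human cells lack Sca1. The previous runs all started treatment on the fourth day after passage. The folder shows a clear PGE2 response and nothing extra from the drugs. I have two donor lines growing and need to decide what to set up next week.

I cannot trust those negatives yet. Mouse intestinal organoids have about three days of spontaneous YAP activity, and an enhancer can work on Day 1 but miss on Day 3. PGE2 works either way, so that control does not reassure me.

That evidence covers one compound in mouse cultures, so I need a human time course. I will stain untreated wells for nuclear YAP daily through Day 4, longer if necessary. Then I will compare dosing before and after any decline, with equal exposures and age-matched controls, before changing concentrations or dropping a drug.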